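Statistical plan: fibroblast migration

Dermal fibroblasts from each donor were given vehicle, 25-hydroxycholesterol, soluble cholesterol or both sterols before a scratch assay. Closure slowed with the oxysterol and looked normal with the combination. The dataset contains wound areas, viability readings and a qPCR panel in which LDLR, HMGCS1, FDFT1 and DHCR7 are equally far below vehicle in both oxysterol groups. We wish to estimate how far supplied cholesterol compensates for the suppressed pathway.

We will analyse this as a conventional add-back. That interpretation becomes unsafe when cholesterol restores SREBP-2 target expression, because recovery might then reflect loss of the inhibition. In these fibroblasts the targets remain just as repressed with both sterols as with the oxysterol alone, so the block has held. The primary estimate will be the mean within-donor difference in closure between those two groups, with a 95% confidence interval, shown beside both controls. Recovery will be reported as probable bypass of the block by supplied cholesterol.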